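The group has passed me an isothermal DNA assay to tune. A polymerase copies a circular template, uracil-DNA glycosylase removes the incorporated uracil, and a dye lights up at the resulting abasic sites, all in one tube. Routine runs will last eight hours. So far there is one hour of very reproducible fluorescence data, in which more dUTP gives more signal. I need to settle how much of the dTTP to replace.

First I must move the comparison to eight hours, since that is when we will read the assay. The existing curves cover only the period, roughly 100 minutes long, in which plentiful uracil is expected to win. Given much longer, fractions under about 2% tend to come out ahead. Perhaps crowded dyes quench one another, but the mechanism is unsettled, so I cannot calculate the optimum. More one-hour replicates would not help either.

I'll set dUTP/(dUTP + dTTP) to 0, 0.5, 1, 2, 10 and 100%, with the pair always totaling 1 mM, and log fluorescence all day. After subtracting the zero tube, I'll rank the final values and look for low-fraction traces still rising after the high ones have leveled off. Should 0.5% come top, I'll dilute further before replicating the best condition and those beside it.

My working guess is 1%. That number has little evidence behind it across templates and dyes, so I'll measure our own gain and recheck whenever the reagents change.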